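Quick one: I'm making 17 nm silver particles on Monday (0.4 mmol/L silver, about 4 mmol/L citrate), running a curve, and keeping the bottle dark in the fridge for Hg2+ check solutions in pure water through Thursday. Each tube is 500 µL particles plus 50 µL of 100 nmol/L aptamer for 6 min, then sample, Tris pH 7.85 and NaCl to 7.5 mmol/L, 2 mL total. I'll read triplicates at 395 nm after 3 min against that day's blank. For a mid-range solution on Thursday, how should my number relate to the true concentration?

If Thursday's answer were wrong despite tight triplicates and a normal blank, the likeliest hidden step would be the reuse of Monday's calibration slope. A fresh blank corrects the starting absorbance, but cannot show whether a given amount of mercury still produces the same change. The particles would have had to alter their aptamer binding or salt sensitivity while looking much the same.

Oxidation, silver ion release and slow aggregation could all do that. However, a 10% error would need roughly a 10% change in response, and these storage conditions give little reason to expect one. The stock is dilute, has about ten citrate ions per silver atom, and spends only three days cold and dark. Such sols commonly remain usable for weeks. The aptamer and salt are added freshly to each tube, so the deliberately fragile mixture is never stored. Ageing severe enough to matter would also probably show as a weaker or broader peak, or a shifted blank.

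The other route is loss of mercury from the check solution, since trace Hg2+ in unacidified water can adsorb to container walls or escape after reduction. That could matter over several days, but only the particles are described as being stored, and checks diluted on the day avoid it. Pure water also matches the calibration medium, leaving no matrix difference to bias the response.

Thursday's mid-range result should therefore agree with the true concentration within the assay's ordinary scatter, roughly 5 to 10% as an estimate, with no substantial bias expected in either direction. Monday's curve with Thursday's blank is a reasonable plan, with the particles brought to room temperature and the same 6 and 3 minute timings kept.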